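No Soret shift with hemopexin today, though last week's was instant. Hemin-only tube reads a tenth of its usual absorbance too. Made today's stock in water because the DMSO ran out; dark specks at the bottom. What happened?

Your hemin didn't dissolve. It is almost insoluble in plain water, so the specks are most of your stock, and the little left in suspension is largely aggregated and binds poorly. That explains both the low absorbance and the missing shift, and there's no reason to suspect the hemopexin yet.

Discard that stock and use alkali instead:

1. Dissolve about 3.3 mg of hemin in 1 mL of 0.1 M NaOH for roughly 5 mM, vortexing thoroughly.
2. Spin for five minutes at full speed in a microfuge and keep the supernatant. There should be almost no pellet.
3. Dilute an aliquot 1:500 in 0.1 M NaOH and read at 385 nm. Using 58.4 mM⁻¹ cm⁻¹, a 5 mM stock gives about 0.58 in a 1 cm cell.
4. Dilute into your buffer just before use, checking that the pH holds. Keep the stock dark and cold, and make it fresh daily.
5. Add one equivalent to hemopexin. You should promptly see a sharp Soret band near 413 to 414 nm.

If the hemin-only reading recovers but the shift doesn't, try a fresh hemopexin aliquot. Hemin from NaOH can bind somewhat more slowly than hemin from DMSO, so give it a few minutes first, and borrow some DMSO if you need to compare rates directly with last week's.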